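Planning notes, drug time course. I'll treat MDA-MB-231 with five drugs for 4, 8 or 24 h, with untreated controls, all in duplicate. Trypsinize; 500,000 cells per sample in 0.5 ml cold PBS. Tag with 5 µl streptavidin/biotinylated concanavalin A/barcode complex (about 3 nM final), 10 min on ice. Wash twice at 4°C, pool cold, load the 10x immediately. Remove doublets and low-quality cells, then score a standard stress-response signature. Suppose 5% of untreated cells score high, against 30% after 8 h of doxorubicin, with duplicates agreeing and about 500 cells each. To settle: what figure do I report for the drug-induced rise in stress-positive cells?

Report a rise of 25 percentage points in stress-positive cells after 8 h of doxorubicin, from 5% to 30%, which is sixfold over untreated.

With about 500 cells per duplicate, or 1,000 per condition, cell sampling gives a rough 95% margin of ±3 points on the difference. That covers counting error only, so I'll show both duplicate values alongside it to indicate culture-to-culture variation.

Could the concanavalin A tag itself be inducing the signature? It can cluster surface glycoproteins and trigger signalling, but those responses usually involve several µg/ml or more on warm cells, with time for transcripts to accumulate. My 3 nM is roughly 0.3 µg/ml of lectin, applied for 10 minutes on ice, where receptor internalisation and transcription are nearly stopped. The cells stay cold through washing and pooling, then lyse within minutes in the droplets. Untreated cells also get the same tag, and their 5% already includes any contribution from tagging and trypsinization. To inflate the difference, the tag would have to induce transcripts selectively in treated cells under conditions that barely allow transcription at all. No correction is warranted.

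The wording for the results will be: "Among cells passing quality control, 8 h of doxorubicin increased the stress-positive fraction from 5% to 30%, a rise of 25 percentage points (two replicates per condition)."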